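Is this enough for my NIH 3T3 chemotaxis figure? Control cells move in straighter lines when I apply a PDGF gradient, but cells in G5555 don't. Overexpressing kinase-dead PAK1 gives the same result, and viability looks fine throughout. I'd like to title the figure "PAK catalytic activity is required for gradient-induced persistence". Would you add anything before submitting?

Tracks like yours come from cells full of inactive PAK, which may scaffold excess PI3K signalling and obscure the gradient. Both treatments could share that effect. Not every lab sees it, so check phospho-AKT/total AKT, cortactin rings and spreading first.

Then run vehicle, G5555, the PI3K inhibitor LY294002 (10 µM) and both, each with and without gradient, verifying that both targets stay inhibited. LY294002 alone must preserve the gradient's boost to persistence. If co-treatment restores that boost, your title overclaims. If G5555 still reduces it against LY294002 alone, your claim gains support.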